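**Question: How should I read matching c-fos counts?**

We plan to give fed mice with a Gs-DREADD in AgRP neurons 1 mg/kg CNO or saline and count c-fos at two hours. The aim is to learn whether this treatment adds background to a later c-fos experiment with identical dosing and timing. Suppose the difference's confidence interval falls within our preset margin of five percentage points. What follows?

**Best answer**

An absent downstream response misleads when it stands in for an earlier event that can happen without it. Screening T cells by division, for instance, loses some that kill tumours without measurably multiplying.

Here too, Gs activation can phosphorylate CREB and drive days of feeding without detectable c-fos, unlike Gq activation. That is why receptor validation needs phosphorylated CREB.

But c-fos itself is what you want to know about. However much signalling goes unseen, your background stays the same. Count as planned, and with that interval conclude that treatment shifts c-fos by less than five points at this dose and time.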